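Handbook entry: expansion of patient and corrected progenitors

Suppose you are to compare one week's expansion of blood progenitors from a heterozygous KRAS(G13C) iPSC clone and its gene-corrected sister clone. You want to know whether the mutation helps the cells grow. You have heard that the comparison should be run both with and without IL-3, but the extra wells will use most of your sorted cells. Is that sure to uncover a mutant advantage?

No, although an advantage without IL-3 is the result to expect. In iPSC-derived blood progenitors, these mutants cycle more and die less than isogenic wild type in SCF plus FLT3L, and yield fewer cells than wild type when IL-3 is present. This is established for seven-day StemSpan-ACF cultures in one donor background. Results differ between labs, so the steps below also check the direction in your pair.

1. Sort Lin−CD34+CD43+ cells on differentiation day 14 and seed 4,000 per well in 48-well plates in StemSpan-ACF. Equal inputs make the final counts comparable.

2. Give each clone three media: SCF/FLT3L, SCF/FLT3L/IL-3 and SCF/TPO/FLT3L/IL-3. Start with IL-3 at 10 ng/ml and the others at 50 ng/ml each. This step matters most, because the rich cocktail alone misses the mutant advantage. The first two media isolate the effect of IL-3.

3. Count viable cells after seven days by flow cytometry with counting beads, which convert events into absolute numbers.

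4. Measure cycling with EdU and a DNA stain, and death by sub-G0/G1 fraction and Annexin V/7-AAD, because a count cannot separate the two. Do not substitute BCL-xL. Surviving mutants express more of it even in rich medium, where the population survives no better.

5. Run at least three independent differentiations, since lean cultures have poorer viability and vary more.

6. Report each medium separately, because averaging opposite effects can hide both.

Expect the mutant to lead in SCF/FLT3L and trail once IL-3 is added, and in that case report a cytokine-dependent advantage. If the order stays the same, report the direction you measured for the media you used.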